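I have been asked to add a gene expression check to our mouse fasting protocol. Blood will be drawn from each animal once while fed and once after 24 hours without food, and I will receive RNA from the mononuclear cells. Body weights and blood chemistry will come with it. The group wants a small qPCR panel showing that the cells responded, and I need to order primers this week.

I should order Srebf1, Insig1 and Scd1, and expect fasting to lower all three. They report on SREBP-1, whose lipid synthesis program winds down as insulin drops.

PPARα targets are tempting because fasting releases the fatty acids that activate that receptor, and they work in human mononuclear cells. In mice at 24 hours, however, Cpt1a and Slc25a20 do not clearly increase and Plin2 goes down. I could end up calling a good experiment a failure.

Since I am looking for a decrease, I need properly fed baselines with comfortably detectable transcripts. I will request both draws two hours after lights-on, about a week apart.

For each sample, I will subtract mean reference Ct from target Ct. The fasted value minus the fed value gives ΔΔCt, and 2^(−ΔΔCt) should be under one across the group. Weight loss, lower glucose and insulin, and raised ketones will verify the fast separately.

This pattern has not held in every lab, so I will try a few pairs from our own colony first to check direction and size.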